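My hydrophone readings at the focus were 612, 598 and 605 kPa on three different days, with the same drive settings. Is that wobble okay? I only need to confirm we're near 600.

Yes, that's fine. Your readings average 605 kPa with a standard deviation of 7 kPa, or about 1.2%, and all three are within 2% of your target. That's good repeatability across days, and small differences in alignment or water temperature would easily account for it. Hydrophone calibration uncertainty is typically 10 to 15%, so there's nothing to gain by adjusting the drive.

You can record it as 605 ± 7 kPa (mean ± SD, three days), with the uncertainty from the calibration certificate quoted separately. Note whether that's peak negative pressure and that it was measured in water, if so, since any skull or tissue in the path will change it.

For future checks, a simple routine is enough:

- Find the peak again in all three axes each time you remount the hydrophone, because a small offset makes it read low.
- Log the water temperature and the drive voltage with each reading, so you can tell an electrical change from an acoustic one.
- Look further only if a reading falls more than about 5 to 10% from 605 kPa or the values drift steadily one way. Check alignment and bubbles on the hydrophone tip or transducer face first.

You've confirmed you're near 600 kPa, so keep those settings and carry on.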